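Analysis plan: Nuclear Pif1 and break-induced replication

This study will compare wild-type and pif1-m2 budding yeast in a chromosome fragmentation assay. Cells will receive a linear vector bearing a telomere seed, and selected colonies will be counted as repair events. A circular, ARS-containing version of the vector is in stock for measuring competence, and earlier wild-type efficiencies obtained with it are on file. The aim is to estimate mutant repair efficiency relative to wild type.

Competence will be measured with a CEN/ARS plasmid that has the same marker and no telomeric sequence. The stocked circle retains the seed and may yield few or no pif1-m2 transformants despite needing no repair, leaving efficiency inflated or undefined. Evidence for this is limited, so we will pilot both circles.

For each cell preparation, efficiency will equal linear-vector colonies divided by seed-free plasmid colonies, using equal DNA amounts and correcting for the fractions plated. Wild type will be remeasured identically. Archived efficiencies will be excluded because changing the control shifts the ratios.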